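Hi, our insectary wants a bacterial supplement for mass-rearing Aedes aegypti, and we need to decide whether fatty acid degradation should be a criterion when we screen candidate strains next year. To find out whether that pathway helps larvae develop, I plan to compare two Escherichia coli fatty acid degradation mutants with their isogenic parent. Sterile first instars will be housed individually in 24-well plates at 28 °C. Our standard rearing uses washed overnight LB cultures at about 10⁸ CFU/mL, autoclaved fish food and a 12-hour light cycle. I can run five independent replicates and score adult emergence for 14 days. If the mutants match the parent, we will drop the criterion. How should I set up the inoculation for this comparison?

The obvious setup is to give all three strains your standard washed inoculum at matched density. Since a tie would end the criterion, the question is whether that setup could hide a real difference.

Washing removes most LB carryover, and the isogenic parent controls for genetic background. Light can degrade riboflavin and autoclaving depletes vitamins, but these increase dependence on bacteria for every strain, and they reflect your rearing conditions. Fish food contains lipid, so the pathway has a substrate.

The dose is harder to dismiss. Larvae eat bacteria, so 10⁸ CFU/mL is a substantial meal as well as an inoculum. That biomass was built in LB, where fatty acid degradation is largely dispensable. If the pathway helps bacteria multiply on fish food and keep supplying nutrients, starting near the density the well can support could bypass that benefit. A tie would then say little about a supplement that must grow in rearing trays.

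Could a small inoculum simply starve the larvae? It might delay them, but the parent at the same dose controls for that. Using only a small one, however, would leave your current practice untested.

I would therefore inoculate each strain once at 10⁴, 10⁶ and 10⁸ CFU/mL, using washed overnight cultures with starting densities confirmed by plating. Keep the food ration constant, include uninoculated wells, and run every combination in all five replicates from independent cultures. Score pupation and emergence daily, because day 14 totals could conceal a delay. As one precaution, plate water from spare wells on days two and five to see whether the mutants grow more poorly.

I expect similar development at 10⁸, with any mutant deficit emerging at lower doses. I am fairly confident that this is the fairer test, but unsure that a deficit exists. Drop the criterion if the confidence intervals exclude a commercially meaningful delay or loss across doses, and keep it if both mutants lag at a dose you might deploy.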